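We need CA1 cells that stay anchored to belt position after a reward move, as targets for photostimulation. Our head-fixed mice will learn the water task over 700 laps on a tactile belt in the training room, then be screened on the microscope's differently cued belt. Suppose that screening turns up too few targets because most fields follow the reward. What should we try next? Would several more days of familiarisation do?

Best answer: You're teaching in one setting and measuring in another. Familiarisation helps if the trouble comes from strangeness, but it cannot undo the order in which things were learned, and preparatory training counts as experience too.

For your mice, the microscope belt is environment number two. Goal-referenced cells can predominate there, with space-referenced cells remaining scarce after equivalent training. You could spend days waiting, then wrongly decide that your preparation has few spatial cells. Be aware that this is thinly documented and inconsistent across labs. Spatial coding can persist in a second virtual environment, for example, so run a pilot before changing everything.

In fresh mice, put the training belt on the microscope and measure a half-belt reward move before they encounter any other. Screen the second belt on arrival and again after 700 laps, counterbalancing the two and retesting some animals solely on their first. If targets return, familiarisation is enough. If they remain plentiful only in first-belt animals, train future mice from the outset on the belt that you'll use for stimulation.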